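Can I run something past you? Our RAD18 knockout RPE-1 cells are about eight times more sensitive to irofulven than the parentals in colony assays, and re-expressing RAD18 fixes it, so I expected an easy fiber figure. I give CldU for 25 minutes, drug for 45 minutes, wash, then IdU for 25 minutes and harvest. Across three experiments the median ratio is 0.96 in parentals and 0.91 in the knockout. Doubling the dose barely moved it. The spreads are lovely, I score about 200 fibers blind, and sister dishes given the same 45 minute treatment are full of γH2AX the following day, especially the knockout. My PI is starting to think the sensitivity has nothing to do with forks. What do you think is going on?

I think your assay is missing the defect, most likely because the IdU goes on too early, and I wouldn't abandon forks yet. I'd consider three explanations, in this order:

- You're looking too early. Irofulven, like its parent illudin S, needs metabolic activation, so lesions probably keep forming for hours after washout. A tolerance mutant can look nearly normal straight after treatment, even at a higher dose, and still be full of γH2AX the next day.
- Forks are repriming past the adducts. Much of RAD18's work is filling gaps behind forks, which ordinary track lengths don't report. Forks keep their speed but leave gaps that persist without RAD18 and later become breaks. An S1 nuclease fiber assay tests this.
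- Your scoring is filtering the forks. Moving forks leave 45 minutes of unlabelled DNA between colours, so scoring only joined tracks selects an unusual subset. Forks that stop for good also never enter the ratio. To test for that, count CldU-only tracks in a separate run with consecutive pulses.

First, keep your CldU pulse and original treatment, then wash and wait zero, one or three hours without drug or label before the IdU. Run parental, knockout and rescued cells, with vehicle controls at each gap. The colours needn't touch or share a fork, so measure them separately and divide median IdU length by median CldU length. Vehicle should stay near one, and treated parentals may too.

Three hours is my starting guess, but the lag is uncertain for irofulven in RPE-1, so take the shortest gap that clearly separates the lines. Much longer waits can mix slowing with fork collapse. Alongside, run a cheap time course at 2, 4 and 8 hours, measuring EdU intensity and blotting for PCNA monoubiquitination and phospho-CHK1. Delayed shortening that RAD18 reverses would be your figure.

If tracks stay normal, give 20 minutes of CldU and 60 minutes of IdU at the earliest clear response in that time course, comparing absolute lengths with vehicle. Permeabilise and incubate with or without 20 U/mL S1 for 30 minutes at 37 °C. Include a chase of about six hours before S1, because both lines may make gaps equally and differ only in filling them. Look for S1 sensitivity that persists in the knockout and is reversed by RAD18.

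If that's negative too, check whether the first γH2AX appears in cells that were EdU-positive during treatment. Damage mainly outside that population would give your PI's idea real support.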